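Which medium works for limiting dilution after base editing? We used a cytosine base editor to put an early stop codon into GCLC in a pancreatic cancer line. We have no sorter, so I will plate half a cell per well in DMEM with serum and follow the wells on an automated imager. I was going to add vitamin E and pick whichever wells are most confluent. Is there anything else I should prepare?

Prepare medium with 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, and use it from plating onward. However the gene was disrupted, expect GCLC-null pancreatic cancer cells to die mainly by apoptosis, which vitamin E will not prevent. Glutathione ethyl ester may not replenish them, and plain glutathione alone gives convincing early growth but almost no colonies. Keep the slow wells too, as knockouts trail behind. Other groups report mixed outcomes, so replate a verified clone sparsely with and without the pair, and count colonies on days 10 and 17.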